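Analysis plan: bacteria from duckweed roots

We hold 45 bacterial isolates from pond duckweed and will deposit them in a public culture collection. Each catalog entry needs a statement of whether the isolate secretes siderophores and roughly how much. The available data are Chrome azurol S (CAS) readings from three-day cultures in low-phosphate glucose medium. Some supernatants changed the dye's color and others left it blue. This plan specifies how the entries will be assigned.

No isolate will be listed as negative from the existing readings. Secretion depends on the carbon source, and a bacterium that appears inactive on glucose may produce abundantly on succinate, or the reverse.

Cells washed three times in saline will therefore be grown without added iron in parallel M9-type cultures containing 20 mM glucose, succinate, or, where feasible, 5 mM benzoate. Sampling will fall on days 3, 5, and 9.

Because scarce phosphate can also depress output, several isolates will be grown at about 70 and 7 mM, with biomass and final pH recorded. If the higher level yields more, we will retain it and limit dye interference by diluting supernatants and blanks fivefold in water. Low phosphate will be used where dilution erases weak signals.

Stable 630 nm readings will be expressed as (blank − sample)/blank, converted against desferrioxamine B in equally diluted medium, and corrected for dilution. Each entry will give the highest approximate titer and its conditions. Poor growers, and liquid negatives with halos on CAS agar, will first receive another medium.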